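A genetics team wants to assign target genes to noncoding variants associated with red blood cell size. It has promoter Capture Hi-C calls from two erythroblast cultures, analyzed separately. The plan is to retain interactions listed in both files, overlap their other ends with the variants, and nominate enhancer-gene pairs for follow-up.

**1. Why might this plan miss target genes?**

Sparse sampling often puts the same loop on different fragments in good replicates, so exact intersection deletes real links. How much survives depends on the caller, from under 10% with ChiCMaxima to about 50% with GOTHiC. Greater survival does not guarantee better links.

**2. How should the team build its list?**

It should exclude trans and bait-to-bait contacts, then calculate each call's distance to the nearest call from the same promoter in the other culture. Those distances guide the tolerance, typically 20 kb. Calls supported within it in both cultures form a larger set to overlap with variants. Because the benefit is not consistent across labs, the team should compare exact and tolerant lists for H3K27ac enrichment, dividing the fraction of other ends overlapping peaks by the corresponding fraction of all mappable non-bait fragments.

**3. Does a match identify the responsible enhancer?**

No. A 20 kb tolerance can span several enhancers. It nominates a region and a candidate gene, leaving individual elements to finer mapping or functional tests.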